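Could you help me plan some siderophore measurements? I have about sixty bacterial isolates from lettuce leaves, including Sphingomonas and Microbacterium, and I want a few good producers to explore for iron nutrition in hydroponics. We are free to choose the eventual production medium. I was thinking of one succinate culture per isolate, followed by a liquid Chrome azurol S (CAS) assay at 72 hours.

Above all, grow each isolate on glucose as well as succinate, in separate cultures. In soil genera such as Pseudomonas, Variovorax, Nocardioides and Brevibacillus, carbon source changes titers, sometimes fivefold, and the best source varies by strain. That is good reason to check your leaf isolates on both before calling any of them weak.

Use 20 mM glucose and 30 mM succinate to equalize carbon, and include something else, such as 5 mM benzoate, if you have room. Make the base an M9-type medium with no added iron, and wash the precultures three times in saline before inoculating.

Begin with full phosphate, roughly 70 mM. Recipes often lower it to protect the assay, but in Rhodococcus erythropolis B7g a tenfold cut can forfeit up to two-thirds of the yield. To see what your organisms prefer, first grow a handful side by side in duplicate, on both substrates at full and one-tenth phosphate. Measure biomass, pH and titer at equal dilution. Carry full phosphate into the main screen if it produces more, and use the lower level otherwise.

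Collect supernatant on days 3, 5 and 9, as your 72-hour sample could precede production altogether. For full-phosphate cultures, mix one volume with four volumes of water, and treat uninoculated medium identically. Make sure this blank reads like water with CAS reagent, and prepare desferrioxamine B standards in it. Add reagent, let the absorbance at 630 nm settle, and work out (blank − sample)/blank. Convert within the linear range and multiply by five. Producers too faint to detect after dilution are better assayed from low-phosphate cultures.

Retest negatives on another substrate and on CAS agar. Then rank the isolates by their highest titer, counting near matches as ties, and take the leaders into your hydroponic work, each grown on its own best substrate.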